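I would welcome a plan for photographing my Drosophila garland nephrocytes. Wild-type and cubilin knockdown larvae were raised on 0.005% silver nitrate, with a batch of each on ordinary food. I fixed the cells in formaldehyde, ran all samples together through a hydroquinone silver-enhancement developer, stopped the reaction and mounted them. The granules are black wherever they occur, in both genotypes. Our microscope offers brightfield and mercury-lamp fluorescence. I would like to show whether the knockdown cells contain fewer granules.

Silver inclusions cause trouble in brightfield when they are still yellowish. They are then easily overlooked, and every sample needs an equal, brief UV exposure to brown them before photography. Yours have been through a chemical developer and are already black in both genotypes. There is no weak colour to correct, so go ahead with ordinary brightfield imaging and leave the mercury lamp off.

1. Clean the slides, choose a suitable objective, such as a 40x, and set up Köhler illumination.
2. On a silver-fed wild-type cluster, adjust the exposure so that the background is bright without saturating and neighbouring granules are distinct. Set the white balance on an empty area, then lock the lamp brightness, condenser aperture and camera settings.
3. Inspect the samples from ordinary food. Enhancement can produce some background deposit, and these slides show how much to allow for in each genotype.
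4. Have a colleague code the slides. Select cells by their position and intact outline, so that you include those with few or no granules.
5. Photograph each cluster at several focal planes, using the same spacing throughout. Merge the planes by focus stacking, because a single plane misses granules above and below it. Keep the original images for resolving overlaps.
6. Count granules per cell with one rule for all images. If they are too crowded to separate, use the fraction of cell area they cover for every sample instead.
7. Average the cells from each larva, decode the slides and compare genotypes with the larva as the unit of replication. Show the ordinary-food values alongside.

Describe the result as a difference in visible deposits, since granule size and blackness also depend on the enhancement and do not directly give silver content. If the knockdown has fewer, a short fluorescent dextran pulse on fresh, live cells will help you tell reduced uptake from a failure of delivery to lysosomes.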